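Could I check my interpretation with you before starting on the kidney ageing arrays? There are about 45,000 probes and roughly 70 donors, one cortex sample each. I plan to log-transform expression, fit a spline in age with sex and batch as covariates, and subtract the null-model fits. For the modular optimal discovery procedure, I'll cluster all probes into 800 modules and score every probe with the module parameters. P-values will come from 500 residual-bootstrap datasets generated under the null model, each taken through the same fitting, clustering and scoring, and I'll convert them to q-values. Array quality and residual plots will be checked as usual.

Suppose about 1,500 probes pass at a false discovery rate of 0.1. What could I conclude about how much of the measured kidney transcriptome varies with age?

The first concern is that the modules are learned from the same data they are used to score. Chance age patterns can shape the module parameters and then earn high scores for the probes that produced them. This would inflate significance if the observed scores enjoyed an advantage denied to the null scores. Here, every bootstrap dataset goes through the same fitting, clustering and scoring, so that advantage is built into the reference distribution. With about 56 probes per module on average, a single probe also has limited influence on its module. Little inflation should remain, provided the residuals are reasonably exchangeable across donors, which the planned plots will help to check.

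The second concern is the difference between detecting an effect and having one. At a false discovery rate of 0.1, roughly 150 of the 1,500 probes are expected to be false, leaving about 1,350 real associations, or 3% of the array. Correlation among probes makes the realised number less certain. More importantly, 70 donors give limited power for modest trends, so the missed associations could easily outnumber the detected ones. The q-value calculation addresses this through its estimate of the null proportion, π0. One minus π0 estimates the overall fraction associated with age, usually conservatively.

The result would therefore support the conclusion that at least roughly 3% of measured probes vary with age in kidney cortex, after adjustment for sex and batch, with the stated false discovery rate being credible. It would not show that the other 97% are unchanged, so one minus π0 should be reported alongside the list. A figure for genes requires collapsing redundant probes, and the associations describe bulk cortex across donors, including any age-related shifts in cell composition.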